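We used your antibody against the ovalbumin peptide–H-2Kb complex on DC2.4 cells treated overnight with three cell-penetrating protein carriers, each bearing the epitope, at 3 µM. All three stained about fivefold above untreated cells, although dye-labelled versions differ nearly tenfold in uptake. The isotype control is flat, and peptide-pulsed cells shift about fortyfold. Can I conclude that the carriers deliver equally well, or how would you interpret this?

No, not yet. The carriers give similar surface presentation at one dose and time, but that need not mean equal cytosolic delivery. Your controls suggest the staining is working and has room to show a larger signal.

I would consider these explanations, in this order:

- Presentation has plateaued. Overnight exposure at 3 µM may saturate processing, which peptide pulsing bypasses. Lower doses and shorter exposures should then separate the carriers.
- The epitope is bypassing the cytosol. Peptide in the stocks, or released by serum or endosomal proteases, can load H-2Kb directly. Just 0.1% release gives 3 nM peptide, which could contribute. Fresh size exclusion purification and a serum-free pulse reduce free peptide outside the cell. If your carriers end exactly at SIINFEKL, the intact proteins may also load surface H-2Kb, since the C-terminal anchor is already free.
- Delivery really is similar. Dye uptake largely reports surface-bound and endosomal protein, so the brightest carrier may simply escape less efficiently. Correct for degree of labelling, and use a heparin wash if the carriers are cationic.

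Next, run threefold dilutions from 3 µM to about 10 nM, treating for two hours, washing, and staining four to six hours later. Include a peptide titration and, if available, the epitope-bearing protein without its penetrating domain. At the top two doses, add these controls:

- Lightly fix cells with 1% paraformaldehyde for ten minutes, then quench and wash before adding carrier. They can still present free peptide, so signal here indicates extracellular loading. If it persists with repurified carriers that end at the epitope, try about 15 native residues on each side, so that presentation requires a C-terminal cut. The best lengths may differ by epitope, so check for staining after overnight treatment at 37 °C and none after three hours at 4 °C.
- Add about 1 µM epoxomicin, starting 30 minutes before the carrier. Loss of signal with peptide pulsing preserved supports cytosolic processing, which a TAP1 knockout would test more firmly.

Use Fc block and a viability dye, and stain total H-2Kb in parallel, because differing endotoxin levels between preparations can change class I expression.

If presentation is proteasome dependent, rank the carriers by the concentration needed to reach the same background-subtracted signal. Overlapping curves would then support comparable epitope delivery. If staining becomes too faint, B3Z reporter cells are more sensitive, while split luciferase measures cytosolic access without relying on antigen processing.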